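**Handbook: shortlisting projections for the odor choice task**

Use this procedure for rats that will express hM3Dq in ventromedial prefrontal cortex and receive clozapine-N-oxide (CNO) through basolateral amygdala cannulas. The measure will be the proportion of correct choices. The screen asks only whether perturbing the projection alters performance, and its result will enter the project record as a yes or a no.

1. **Confirm the claim being made.** Terminal hM3Dq can suppress this projection in slices, and results vary between labs, so a claim of activation calls for checking evoked currents first. This screen asks only whether a perturbation matters. A positive answer holds whether transmission rises or falls, so proceed with the standard behavioral design.

2. **Prepare hM3Dq and receptor-free rats, and test both with CNO and vehicle.** This separates effects that require the receptor from those of the drug or the infusion.

3. **Counterbalance the sessions and score them blind.** Practice and observer expectations can otherwise resemble a treatment effect.

4. **Measure locomotion and verify expression and cannula placement.** These show whether altered movement could account for the choices and whether the intended site was reached.

5. **Compare the CNO-minus-vehicle difference between groups.** That interaction is the evidence for a receptor-dependent effect. When it is present and movement does not explain it, enter a yes and write that perturbing the projection changes performance.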